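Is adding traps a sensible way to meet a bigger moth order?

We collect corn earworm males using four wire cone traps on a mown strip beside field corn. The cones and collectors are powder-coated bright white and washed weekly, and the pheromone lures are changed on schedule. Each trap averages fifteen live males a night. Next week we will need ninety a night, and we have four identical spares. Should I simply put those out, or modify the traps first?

Go ahead and put out the spares. Cone traps tend to underperform when they are bare gray wire, apparently because males use brightness against foliage as well as odor to find them. That is when a white cheesecloth wrap is worth adding. Your cones and collectors are already bright white, so that weakness is absent.

At fifteen males each, ninety requires six traps. Use all eight to allow for fluctuating flights, space them well apart, and bait them as usual. Check the first few mornings' counts to confirm that you are meeting the order.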